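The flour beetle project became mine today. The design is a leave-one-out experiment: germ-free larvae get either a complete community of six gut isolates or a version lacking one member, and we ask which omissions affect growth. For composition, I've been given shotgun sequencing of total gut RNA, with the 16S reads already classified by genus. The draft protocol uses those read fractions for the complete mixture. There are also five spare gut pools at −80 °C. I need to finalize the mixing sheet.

Everything will be judged against the complete mixture, so its ratios come first. Shotgun sequencing avoids 16S primer bias, but these reads still count rRNA, and rRNA per cell shifts with taxon and growth state. The table could exaggerate the top genus, shrink its partners, or promote the wrong one entirely.

That could wreck my interpretation. A community that is supportive at DNA-based ratios can fall below germ-free survival at RNA-based ones. Omitting the oversupplied strain might then look like a rescue, and I'd blame an ordinary resident for my own recipe.

Here is what I'll do instead.

1. I'll put the spare pools through a bead-beating soil DNA kit and sequence V3–V4.
2. I'll check that our isolates cover the dominant genera, then divide each member's mean abundance by the members' combined abundance. This raises the leader's share, so if it lands far above the surveyed range, I need more than six members.
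3. I'll plate flour from the ordinary colony to set the total dose.
4. I'll culture each strain alone, bring all to the same viable density in nutrient-free buffer, and pipette by share. A share of 0.30 means 300 µL per millilitre.
5. Before any omissions, I'll compare survival and weight among complete-mixture, natural-community and germ-free larvae, with each dish as one replicate. Hatch can look fine with a harmful inoculum. Survival below germ-free would tell me the mixture is doing damage.
6. I'll culture guts from survivors, since I can't assume the larvae will rebalance what I feed them. If they fare poorly, my first adjustment will be less of the leading strain.

DNA is only my starting assumption. It counts dead cells and multiple gene copies, and the support for it is limited and inconsistent across labs. The pilot in step 5 will tell me whether it works for these beetles.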